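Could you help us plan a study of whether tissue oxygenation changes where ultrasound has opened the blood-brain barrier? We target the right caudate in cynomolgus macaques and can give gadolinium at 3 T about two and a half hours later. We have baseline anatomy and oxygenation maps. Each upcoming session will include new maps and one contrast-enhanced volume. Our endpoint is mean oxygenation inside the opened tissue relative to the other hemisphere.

Your endpoint depends on the opening mask, so make that enhanced volume a T1-weighted 3D variable-flip-angle turbo spin echo (T1-SPACE). MPRAGE can conceal weakly enhancing gray matter. FLASH gives a flatter background, but its bright vessels can enter the mask and bias your oxygenation average. SPACE suppresses flowing blood while preserving signal from leaked contrast.

1. Collect the oxygenation maps and a registration MPRAGE before injecting.
2. Give 0.1 mmol/kg gadolinium. Select the scan delay in a pilot, then hold that delay and the sonication-to-injection interval constant.
3. Run the vendor's T1 preset with TR 700 ms, TE about 6.4 ms and 0.5 mm isotropic voxels.
4. Register the images and delineate enhancement throughout the beam path, including the putamen. Use three planes to exclude slow veins and choroid plexus.
5. Average oxygenation within the mask and its mirror image, then take the difference.

Support for this choice is largely visual, and labs disagree. During your pilots, add an enhanced gradient echo scan, alternating which runs first, to see which defines the opening better.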